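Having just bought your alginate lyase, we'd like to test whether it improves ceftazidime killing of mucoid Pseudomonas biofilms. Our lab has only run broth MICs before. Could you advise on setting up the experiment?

I'd start with 24-hour biofilms in 96-well plates and compare viable counts after four treatments: buffer, lyase, ceftazidime, and both together. Add heat-inactivated lyase with ceftazidime as a fifth, since lyase preparations can affect biofilms independently of their catalytic activity.

Pick visibly mucoid colonies from a fresh plate, as the phenotype reverts readily, and measure the ceftazidime MIC. Dilute an overnight culture to an OD600 of 0.05 in LB or TSB and incubate 100 µL per well, static and humidified, at 37°C. Include sterile wells and fill the outer ones with water. Slow isolates may need 48 hours.

Rinse twice gently with saline and harvest a few wells for starting counts. Treat the rest for 24 hours with 200 µL of cation-adjusted Mueller-Hinton broth containing ceftazidime at 1, 10 and 100 times the MIC, with or without enzyme. Around 20 U/mL is a reasonable start, but unit definitions vary, so check the datasheet and try fivefold either side. Confirm activity beforehand by following the rise in absorbance at 235 nm in buffer, ideally with your isolate's alginate, because Pseudomonas alginate is acetylated and resists some lyases.

To harvest, save the liquid, rinse, then scrape each well into saline, vortex and bath sonicate for five minutes. Spin and wash the saved liquid to remove antibiotic. Plate tenfold dilutions of both fractions so you can distinguish killing from detachment, and count before the mucoid colonies merge, rechecking at 48 hours. Use triplicate wells on three separate days. A reproducible extra log of killing in the total count over the better single treatment would be encouraging.

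Mucoid strains often attach poorly, so pilot the growth and rinsing first. If the biofilm washes away, grow it on polycarbonate membranes on agar instead. If the enzyme works but counts don't fall, check whether lyase alone raised them and compare the plated suspensions under a microscope. A clump gives only one colony, so splitting clumps could mask extra killing. If clumping differs, give every arm the same brief lyase digestion after washing out the drug, and check that they match before plating. If killing still doesn't improve, try a one-hour pretreatment and a tobramycin comparison, since ceftazidime acts poorly on slow-growing cells.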